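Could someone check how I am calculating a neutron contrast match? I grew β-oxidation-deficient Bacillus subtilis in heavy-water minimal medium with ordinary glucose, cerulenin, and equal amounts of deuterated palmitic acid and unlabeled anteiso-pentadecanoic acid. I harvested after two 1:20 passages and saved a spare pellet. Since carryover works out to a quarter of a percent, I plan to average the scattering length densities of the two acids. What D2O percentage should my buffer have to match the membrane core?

Measure the spare pellet's fatty acids as methyl esters by GC/MS before choosing a buffer. Your average assumes that native chains are gone and that the cells used your acids equally, and you have established neither. The quarter percent covers inherited material alone, ignoring anything synthesized since. Getting adapted cells free of native chains can require five to eight passages. That estimate has a narrow basis and says nothing about how much remains after two.

Look for anteiso-17:0 and iso-branched species. In your medium, chains made by the cells are partly deuterated, so their peaks are broader and earlier than those of unlabeled chains. Their mass spectra also separate them from supplied chains of identical structure.

If there is more native material than you can accept, regrow as follows.

1. Adapt the cells to heavy water in increments.

2. Find a dose of your cerulenin batch, trying about 50 µg/mL first, at which growth depends on added fatty acids. Add it freshly prepared, just ahead of the inoculum.

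3. Provide each of your two acids at 8 mg/L, together with 10 g/L fatty-acid-free serum albumin.

4. Passage 1:20 whenever the OD600 reaches 0.8–1.0. Include a parallel cerulenin culture without fatty acids. It must not grow, although passing this check does not prove that synthesis is zero.

5. Repeat the GC/MS at every passage and continue until native chains are within your tolerance. Investigate the inhibitor if their decline stops.

6. Analyze the batch that will actually go into the beam.

Then calculate the core's scattering length density as Σ(x·b)/Σ(x·v), where x is each chain's measured mole fraction, b is its scattering length at its measured deuteration, and v is its volume. Include any native chains. Interpolate that value between those of H2O and D2O to get your buffer fraction. Without the analysis, you can report only two passages and an unknown native content, which is too little to fix a match point.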